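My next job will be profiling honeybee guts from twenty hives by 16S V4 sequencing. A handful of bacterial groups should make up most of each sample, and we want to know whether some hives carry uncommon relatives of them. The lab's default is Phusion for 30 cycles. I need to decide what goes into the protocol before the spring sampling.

An uncommon relative is just what a chimera would look like, so I should pick the enzyme by its chimera rate. Phusion beats AccuPrime on base errors, yet can generate around eight times the chimeras from a simple V4 mock at 30 cycles. I can't count on UCHIME, which sometimes catches only half.

Whether bee samples behave alike is an open question. I'll make a mock from sequenced bee isolates and run Phusion, AccuPrime and KAPA HiFi at both 25 and 30 cycles. Then I'll compare yields, denoised errors and chimeras scored against the references by seq.error, including those my caller misses.

Why would a more accurate enzyme make more chimeras? The cause isn't settled. Plausibly, fidelity concerns inserting wrong bases, while chimeras come from unfinished strands priming on related templates. Buffer, cycling conditions or an earlier plateau might instead account for the gap.

The choice doesn't depend on the cause. I'll leave Phusion only for clearly fewer chimeras at comparable yield and acceptable error, and give every hive the same protocol with the minimum workable cycles.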